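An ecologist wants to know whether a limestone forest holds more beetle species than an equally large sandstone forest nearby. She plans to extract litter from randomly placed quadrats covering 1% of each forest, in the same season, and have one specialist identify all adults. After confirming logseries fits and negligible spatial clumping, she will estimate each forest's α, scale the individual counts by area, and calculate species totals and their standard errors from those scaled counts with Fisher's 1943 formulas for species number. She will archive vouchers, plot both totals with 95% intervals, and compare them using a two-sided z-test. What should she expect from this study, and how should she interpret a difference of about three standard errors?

The estimated totals may be reasonable, but their intervals risk being much too narrow. Litter extraction selects for mobile litter dwellers, which restricts the conclusion to that fauna without obviously favoring either forest. A shared season and one specialist limit differences in timing and identification, while random quadrats and the clumping check support scaling abundance by area.

That scaling has a second effect, however. Once the enlarged counts enter Fisher's variance formula, they are treated as beetles actually collected. For large counts, the variance of species number approaches α times the natural logarithm of two. It describes sampling variation at a given α, and omits the error from estimating α in a small sample and projecting it across the unsampled 99%.

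For illustration, 3,000 beetles with α equal to 30 represent about 138 observed species and project to about 276 in the forest. Fisher's formula gives a standard error near 4.6. Yet half the total consists of unseen species, whose predicted number depends on the fitted α and whose actual number varies around that prediction. Allowing for both under the logseries gives an error of roughly 19 species. The exact inflation depends on her data, but a nominal difference of three standard errors could shrink to less than one. A good fit cannot remove this problem, which arises even when the model is exactly right.

She should keep the fieldwork and replace the error calculation. For each forest, she can repeatedly simulate a complete logseries community, sample 1%, refit α, and compare the extrapolated total with that simulated community's true total. Those errors provide an interval for the difference between forests. Unless it excludes zero, the original three standard errors should be read as inconclusive, and even a clear difference would concern these two forests without establishing bedrock as the cause.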